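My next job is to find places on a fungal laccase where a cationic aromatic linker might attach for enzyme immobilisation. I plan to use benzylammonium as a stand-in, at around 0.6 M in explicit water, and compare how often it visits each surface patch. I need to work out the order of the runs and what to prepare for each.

First I must see whether benzylammonium stays mixed in water by itself. I'll scatter it randomly with chloride at 0.6 M in a small box and give it about 20 ns. I'm tempted to let the charge vouch for it, but protonated isoindoline is charged too, and it mixes unevenly when started around a protein at roughly 1 M in GAFF2/TIP3P. That may not carry over to my probe, but a clump resting on the laccase could send me to the wrong patch.

I'll want ring-centre radial distributions, cluster sizes over time and the angles between neighbouring rings. Parallel rings in lasting clusters would favour stacking, while disorder would suggest other association.

For either kind, my first attempt will be a Lennard-Jones dummy in the middle of the ring, with Rmin = 12 Å (6 Å as Amber's Rmin/2) and ε = 0.0001 kcal/mol. It will have no charge and see only other dummies. I'll change nothing else in the repeat, so I can tell what it does.

If there are no lasting clusters, the probe stays as it is. I'll disperse whichever version mixes around the laccase, recheck the bulk and then compare patches.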